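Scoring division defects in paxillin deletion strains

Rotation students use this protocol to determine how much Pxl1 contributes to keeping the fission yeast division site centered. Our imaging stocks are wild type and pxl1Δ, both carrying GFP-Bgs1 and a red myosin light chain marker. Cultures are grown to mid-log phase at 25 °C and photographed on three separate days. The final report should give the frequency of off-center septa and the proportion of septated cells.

1. Add wild-type and pxl1Δ strains with untagged Bgs1, keeping the red marker. GFP-Bgs1 partially relieves the deletion's ring sliding and septation defects, and reportedly helps an rng2 mutant as well. Wild-type septa are already centered, so our imaging stocks alone will probably understate Pxl1's contribution.
2. Stain all four strains with Calcofluor White, so that every septum is detected the same way.
3. Record cell length L and septum distance d from the nearest tip. Calculate 100 × (L/2 − d)/L, which allows for cell size, and call values above 10% off-center. Tally single and multiple septa separately.
4. Report the difference between the strains with untagged Bgs1 as your result. Expect roughly a third of mutant septa to be off-center and about half the cells to be septated. Check the red marker against a marker-free deletion, since it could also alter the phenotype.
5. Subtract that difference from the tagged pair's difference, with a confidence interval across days. A negative value indicates suppression. The evidence rests on one construct, so ours needs its own estimate.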